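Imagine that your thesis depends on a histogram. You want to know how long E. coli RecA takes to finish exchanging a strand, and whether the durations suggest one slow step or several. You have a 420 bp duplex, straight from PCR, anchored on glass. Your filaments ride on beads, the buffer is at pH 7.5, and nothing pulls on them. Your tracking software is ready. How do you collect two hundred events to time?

You start by redesigning the DNA, because that blunt duplex will leave your histogram almost empty. Keep the anchored strand, but shorten its partner by 35 to 40 nucleotides at each end, and purify the hybrid. The exposed bases match up with the incoming strand and probably give it a foothold. Now something like one encounter in seven sticks, and very few do without RecA. That figure has thin support, so check it on your own microscope. Time only events ending in full-duplex motion, and remember that you are timing exchange that may have begun by annealing.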